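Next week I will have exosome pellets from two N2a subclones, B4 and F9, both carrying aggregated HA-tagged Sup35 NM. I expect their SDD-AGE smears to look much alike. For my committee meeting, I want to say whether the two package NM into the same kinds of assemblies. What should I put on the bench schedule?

Matching smears won't settle this, because such preparations can differ markedly in small oligomers once cross-linked. I'll match NM, give detergent-free exosomes 0.005% glutaraldehyde for 15 minutes at 37°C, stop with Tris, and blot after SDS-PAGE.

I also need exosomes from soluble-only cells. They give a background smear that their lysate would never warn me about.

A contrast might partly reflect cross-linking efficiency or packing. I'll therefore level total protein with NM-free vesicles, bracket the dose, and sonicate an aliquot before cross-linking. Only a contrast that survives all that goes on my slide as an assembly difference.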